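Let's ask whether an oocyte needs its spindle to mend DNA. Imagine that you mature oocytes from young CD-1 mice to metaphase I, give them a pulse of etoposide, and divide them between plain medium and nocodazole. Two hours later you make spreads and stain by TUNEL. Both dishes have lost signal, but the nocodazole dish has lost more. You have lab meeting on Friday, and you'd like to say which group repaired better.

You'll be tempted to pick nocodazole, and you would probably have it backwards. When damaged bivalents spend their recovery without microtubules, they lose their organisation. They then label weakly even though plenty of damage remains. We think the enzyme can't reach the breaks, although that part is inference.

Couldn't you catch this with a drug-only control? You couldn't, because the disorganisation takes both damage and a missing spindle. What about staining straight after damage? The signal still rises in nocodazole. The trouble develops during recovery, so that is where you must check.

Before Friday, count the fraction of bivalents that are still cross-shaped. If it is lower in nocodazole, tell the room that the dimmer signal probably reflects under-detection, and that TUNEL alone establishes neither better nor worse repair.

Afterwards, run comets, where lysis removes the access problem. Include undamaged, freshly damaged and recovered oocytes, with and without drug. For each assay and replicate, take recovered minus undamaged, and divide it by freshly damaged minus undamaged. Believe in improved repair only if that fraction is smaller by comet too.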